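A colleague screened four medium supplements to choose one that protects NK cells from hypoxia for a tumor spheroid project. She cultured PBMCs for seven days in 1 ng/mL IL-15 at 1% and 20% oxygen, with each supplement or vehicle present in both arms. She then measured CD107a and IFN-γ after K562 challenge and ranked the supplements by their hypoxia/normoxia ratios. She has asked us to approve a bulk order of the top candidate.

The order should wait, because day 7 flow ratios cannot establish protection. By then, even vehicle cultures tend to show equal degranulation and higher IFN-γ in hypoxia. The likely reason for the IFN-γ result is that normoxic cells lose output as they divide. A supplement could win merely by encouraging division in the control.

She should first plot the two oxygen arms separately to see which one moved. She should then repeat the screen with dye-labeled whole PBMCs, harvesting on day 3 and challenging for five hours at the culture's oxygen level. Each donor's score is the percentage of positive NK cells above unstimulated background at 1%, divided by the equivalent at 20%.

Vehicle must score below 1, which also provides a local check on timing that has only modest support. A useful supplement should raise the hypoxic response itself. Any hypoxic excess of IFN-γ should be rechecked within matched division numbers.

Finally, the winner should improve actual target killing on day 7, when the cytotoxic defect persists despite normal CD107a.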